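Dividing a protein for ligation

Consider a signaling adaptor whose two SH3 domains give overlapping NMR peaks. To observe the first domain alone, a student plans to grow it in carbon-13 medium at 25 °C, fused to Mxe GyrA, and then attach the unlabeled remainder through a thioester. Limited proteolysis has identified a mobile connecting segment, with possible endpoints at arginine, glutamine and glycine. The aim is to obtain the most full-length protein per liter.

Only fusion that survives until harvest can become thioester. Arginine and glutamine, like lysine, rank highly in cleavage tables, yet often forfeit almost half the material during expression at 25–37 °C. Glycine generally preserves about nine-tenths or more, making it the better starting point. Its supposedly poor thiolysis gives useful yields with 200 mM MESNA at pH 7.4 for at least 12 hours at room temperature.

The evidence is narrow, and experience differs among laboratories. Before labeling, check a small culture for liberated intein on a thiol-free gel, then measure thioester recovery.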